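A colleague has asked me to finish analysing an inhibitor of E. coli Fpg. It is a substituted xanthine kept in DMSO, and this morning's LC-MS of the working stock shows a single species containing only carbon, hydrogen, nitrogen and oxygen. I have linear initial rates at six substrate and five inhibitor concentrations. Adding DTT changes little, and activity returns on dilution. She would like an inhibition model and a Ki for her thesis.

Is there any reason to distrust these rates? With a thione such as 2-thioxanthine, there would be. Its DMSO stocks can accumulate a disulfide that oxidises Fpg's zinc finger, and poor rescue by DTT does not exclude that damage. But this route needs sulfur in the compound. Hers has none, and the analysis was done on the very stock she uses. Recovery on dilution also fits reversible inhibition. I have no reason to add zinc-release measurements or a TCEP series, so I will do the standard analysis.

I will fit all the untransformed rates together to v = Vmax[S]/(Km(1 + [I]/Ki) + [S](1 + [I]/Ki′)). Then I will compare this mixed model with its competitive, uncompetitive and pure noncompetitive forms, keeping the simplest one that leaves no pattern in the residuals. As usual, I will confirm that DMSO was constant across wells and that inhibitor was in large excess over enzyme. She will get the chosen model, its constants with confidence intervals, and a plot of the fitted curves.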